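A hasty reader would rule out alkaline extraction for DNA sequencing, because alkali separates the two strands and the library-making enzyme needs both together. In fact, some such extracts sequence well after precipitation and clean-up. Why enough DNA remains usable is unknown.

The same reader would expect the detergent Empigen to detach every protein that doesn't directly touch RNA. But the exon junction complex, a protein assembly left on spliced RNA, locks shut, so even an indirectly attached member still brings RNA down with it. Both predictions overlook how little has to endure.

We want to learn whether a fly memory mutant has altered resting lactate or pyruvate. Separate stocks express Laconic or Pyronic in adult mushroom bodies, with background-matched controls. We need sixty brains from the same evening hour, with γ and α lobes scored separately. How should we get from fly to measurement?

Holding so many samples at one moment calls for a harsh treatment, and such treatments often spare more signal than expected.

| Case | Feared step | What remains |
|---|---|---|
| Sequencing | Alkali | Usable DNA |
| RNA capture | Detergent | A locked complex |
| Fly brain | Fixative | Possibly the sensor's shape |

Insisting on living brains would sacrifice either numbers or timing. The table matches a pattern and not a mechanism, but both sensors do report relative genotype differences after brief cold fixation.

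Dissect in PBS with short, equal delays, and fix every brain for 35 minutes in ice-cold 4% paraformaldehyde. Mount them alike and calculate YFP/CFP from the sensor's own fluorescence. Higher values mean less metabolite. Check that a 40 mM lactate bath before fixation lowers the Laconic ratio. For a biological standard, use lactate dehydrogenase knockdown, which raises the Laconic ratio and lowers the Pyronic ratio in γ lobes while leaving α lobes unchanged.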